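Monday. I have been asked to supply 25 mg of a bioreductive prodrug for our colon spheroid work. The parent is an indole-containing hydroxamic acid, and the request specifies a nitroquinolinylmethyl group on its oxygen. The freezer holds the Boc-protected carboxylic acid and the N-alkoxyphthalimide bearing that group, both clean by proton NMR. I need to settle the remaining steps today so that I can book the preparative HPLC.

The natural move is to cleave the phthalimide and join the resulting alkoxyamine to the acid. Is there any reason to distrust that intermediate?

There would be if the mask were 1-methyl-2-nitroimidazol-5-ylmethyl. That alkoxyamine decomposes too readily to build a route around, and I would instead treat the protected hydroxamic acid with NaH in cold DMF, followed by the chloromethyl heterocycle. A nitrothienylmethyl reagent would still couple, though I would have to use it fresh.

My request says nitroquinolinylmethyl, however, and that hydroxylamine couples normally. Reordering the steps would only give me an alkylator to prepare and an attachment site to prove. I will keep the standard sequence.

I will free the alkoxyamine with hydrazine, filter off the phthalhydrazide, work up, and run the amide coupling in THF with PyBOP and triethylamine. Something between 60 and 90% is reasonable, so I will size the batch on the lower figure and allow for deprotection losses. Boc removal and preparative HPLC follow. Finally, I will inspect an analytical trace for parent drug, since it would act on oxygenated cells too.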